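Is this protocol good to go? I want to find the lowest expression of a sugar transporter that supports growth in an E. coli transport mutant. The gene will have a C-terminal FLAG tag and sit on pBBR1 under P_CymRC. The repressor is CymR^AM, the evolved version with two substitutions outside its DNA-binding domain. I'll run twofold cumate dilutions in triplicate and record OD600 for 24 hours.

Best answer: Not quite. You're looking for a minimum with a control protein that has been altered to respond more readily. Such alterations can weaken repression wherever they sit in the protein, and you can't find a threshold that lies below your system's resting output.

For CymR^AM on pBBR1 the weakening is established, even in E. coli. S110G and A171V increase uninduced expression and leave fewer useful doses between baseline and maximum. If that baseline supplies enough transporter, every well will grow and the threshold will be invisible. Reading it as "virtually none is needed" would understate the requirement.

Put Ser110 and Ala171 back, while preserving P_CymRC and the codon-optimized repressor gene. The result is called CymR^GV, confusingly, as it encodes the wild-type residues, and it leaks less than either parent circuit. Cover a few micromolar to about 200 µM cumate, and measure the transporter by FLAG blot. Before the full run, compare solvent-only cells with a transporter-free control. Their growth should match if the baseline is low enough for your question.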